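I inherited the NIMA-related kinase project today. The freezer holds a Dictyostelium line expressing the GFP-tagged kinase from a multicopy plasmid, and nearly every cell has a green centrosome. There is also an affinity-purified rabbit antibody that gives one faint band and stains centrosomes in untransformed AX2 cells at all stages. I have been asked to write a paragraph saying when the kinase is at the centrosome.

I can't write "always" yet. Excess fusion could make a brief visitor look permanent, and the antibody could recognize a resident coiled-coil protein hidden in the same band. Both errors point the same way, so agreement validates neither. Cross-reaction is only a guess until I stain depleted cells.

I need movies of a knock-in. I'll flank codon-optimized mNeonGreen and a resistance cassette with the last 500–700 coding base pairs, minus the stop, and 500–700 downstream base pairs. The fusion gets no added promoter. I'll transform linearized DNA, confirm by PCR, and compare growth, development and mitotic duration with AX2. If it's dim, I'll use tandem mNeonGreen, since raising expression would bring back my original doubt.

With red tubulin coexpressed, I'll take gentle spinning-disk stacks every 15 seconds and time arrival and departure from microtubule breakdown. Early events become t/A and late ones (t−A)/(C−A), where t, A and C are the event, anaphase and cytokinesis times.

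If a healthy line has dark interphase centrosomes, I'll write "not detectable." Today's paragraph leaves native timing open.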